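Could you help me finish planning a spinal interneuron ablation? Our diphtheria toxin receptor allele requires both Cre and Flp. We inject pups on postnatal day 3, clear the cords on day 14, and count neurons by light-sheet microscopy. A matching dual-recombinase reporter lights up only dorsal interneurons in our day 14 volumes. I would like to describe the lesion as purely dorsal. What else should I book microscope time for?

Book day 3 reporter cords first. Requiring two recombinases does not guarantee lasting fluorescence, so ventral cells that look blank on day 14 may have carried enough receptor to die when you injected. Check conventional sections too, since clearing can weaken dim signals, and list every labeled population as potentially affected.

Next, sample injected cords each day from 4 to 14, staining for cell death and microglial clusters. A wave arriving five or six days late could leave no corpses by harvest, and your line's timing is unknown. Let both series define the lesion's boundaries.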